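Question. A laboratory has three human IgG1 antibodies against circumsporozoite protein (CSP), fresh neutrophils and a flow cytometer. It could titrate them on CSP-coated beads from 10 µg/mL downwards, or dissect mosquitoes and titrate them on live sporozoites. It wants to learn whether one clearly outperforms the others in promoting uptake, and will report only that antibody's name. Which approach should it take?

Model answer. Beads present an antigen away from its natural surface, and interactions can weaken when neighbouring contacts are lost. Probably for this reason, anti-CSP antibodies that fail on beads below 100 ng/mL can still drive sporozoite uptake at 5 ng/mL.

That gap misleads when a concentration is carried from beads to parasites. Here no concentration will be carried over, because only a clear winner is sought. On the limited evidence available, both formats pick the same best antibody, although small differences may not transfer.

The laboratory should use beads. It should run all three antibodies over the ordinary range, with the same bead batch and neutrophils, and name the one whose curve clearly leads, if any does.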